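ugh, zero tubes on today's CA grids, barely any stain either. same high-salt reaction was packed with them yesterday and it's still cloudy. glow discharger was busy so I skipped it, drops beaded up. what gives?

It's almost certainly the skipped glow discharge. Untreated carbon is hydrophobic, so the drops bead up and both sample and stain leave with the blot. The missing stain is the giveaway, since a failed assembly would still give you a stained background. With the reaction still cloudy, your tubes are very likely fine.

Make new grids from the same reaction once the discharger is free. Use yesterday's settings, or about 30 seconds at 15 to 25 mA, carbon side up, and use them within half an hour or so. Flick the reaction gently first because tubes settle, then apply 3 to 4 µL for a minute. The drop should spread flat. Blot from the edge, touch quickly to two drops of 2% uranyl acetate or your usual stain, sit on a third for 30 seconds, and blot to leave a thin film. Avoid water washes, since salt-assembled CA tubes fall apart quickly when the salt drops. For the same reason, leave the reaction undiluted while you wait.

If you can't get on the machine, a few seconds in a gentle plasma cleaner or about 10 minutes of UV ozone will do. You can also float the grid on 0.01 to 0.1% polylysine for a minute and rinse with water before adding sample, at the cost of a little background.

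Should a grid that wets and stains properly still look empty, spin 20 µL for 10 minutes at top speed in a microfuge, gently resuspend the pellet in 5 µL of the same high-salt buffer, and stain that. I'd only set up a new assembly if it shows clumps instead of tubes.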